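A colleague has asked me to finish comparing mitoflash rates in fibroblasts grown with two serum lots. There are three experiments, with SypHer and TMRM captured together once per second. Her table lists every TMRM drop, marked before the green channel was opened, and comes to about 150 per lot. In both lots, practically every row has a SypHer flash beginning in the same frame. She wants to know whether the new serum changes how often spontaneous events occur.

Can I use flashes per minute as the event rate? That goes wrong when depolarizations stop producing their pH response, as can happen with OPA1 loss or apoptotic stress. Cells then look quiet in SypHer while their potential keeps dropping.

Here the drops were identified independently in TMRM, and practically all of them flashed under both conditions. Flash rate equals depolarization rate times the fraction that flash, and that fraction is essentially one. The usual count is sound, and I need no more imaging.

I will divide each cell's flashes by its recording time, retain the cells with none, and average within each experiment. Then I will compare lots across the three experiments and give the difference with a confidence interval. Any real change can be read as a change in how often events start. One sentence will document the agreement between channels.

Such agreement has not been uniform across labs, so anyone reusing these notes with other cells should check it there. For these cultures, her table settles it.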